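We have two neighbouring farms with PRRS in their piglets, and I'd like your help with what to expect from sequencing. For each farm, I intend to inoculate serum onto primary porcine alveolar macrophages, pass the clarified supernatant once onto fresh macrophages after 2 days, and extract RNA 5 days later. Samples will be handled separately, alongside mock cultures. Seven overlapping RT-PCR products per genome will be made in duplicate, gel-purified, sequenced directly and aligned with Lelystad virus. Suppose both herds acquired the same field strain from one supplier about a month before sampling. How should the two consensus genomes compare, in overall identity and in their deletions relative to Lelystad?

With one source and only a month apart, the genomes should be nearly identical and carry the same deletions. Could culture create or select a deletion that misrepresents the pigs' virus? It would have to take over most of the population to alter a directly sequenced consensus. That is mainly a concern with prolonged passage or adaptation to lines such as MARC-145, and is unlikely in two passages over a week in the natural host cell. The expectation therefore holds: roughly 99.5% identity or better, with a few to a few dozen substitutions across 15 kb, and any deletions relative to Lelystad, most likely in nsp2 or the ORF3/ORF4 overlap, shared with matching boundaries.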